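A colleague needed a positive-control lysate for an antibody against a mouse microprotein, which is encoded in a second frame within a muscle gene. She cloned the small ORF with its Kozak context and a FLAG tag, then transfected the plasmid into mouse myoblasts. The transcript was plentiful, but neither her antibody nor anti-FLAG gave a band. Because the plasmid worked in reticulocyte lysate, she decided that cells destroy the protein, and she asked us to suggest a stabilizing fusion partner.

Her conclusion is premature, because the cells may barely be making the protein. Recognition of a start codon can depend on native sequence well upstream of the Kozak motif. Her cloning removed that sequence, so ribosomes may be scanning straight through. Putting it back can raise output even when it brings competing AUGs along.

She should keep her present plasmid and build two more with the same tag and 3′ sequence. One should include everything from the 5′ end of the muscle transcript to the small ORF. The other should be that long version with its upstream AUGs mutated, which is the best candidate for a rich lysate, since those AUGs still repress. She should compare protein and mRNA from all three in myoblasts, then check that any band disappears when the microprotein's own AUG is mutated.

The reticulocyte result cannot vouch for her design. A leader that helps after DNA transfection may help less as delivered mRNA and may hinder in an extract. This behaviour is not established for mouse genes generally, so her own blot must decide.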